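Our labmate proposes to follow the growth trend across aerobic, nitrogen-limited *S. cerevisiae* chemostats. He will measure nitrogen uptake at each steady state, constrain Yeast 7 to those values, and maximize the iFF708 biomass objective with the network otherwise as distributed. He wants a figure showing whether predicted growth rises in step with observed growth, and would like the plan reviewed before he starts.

Constraining nitrogen uptake to each culture's measured value matters most, and the plan already does it. He should calculate uptake from the difference between feed and residual nitrogen source, multiply by dilution rate, and divide by biomass concentration. He can then apply that bound, maximize growth and plot the result against dilution rate.

A reviewer might think of Yeast 7's mitochondrial aspartate transport loop. With a standardized medium and this biomass objective, it inflates aerobic growth predicted from glucose and oxygen constraints when their ratio is high. For that calculation, one keeps both constraints and sets r_1117 to (0, 0) ahead of any ATP maintenance change.

These cultures, however, are limited by nitrogen, and measured nitrogen uptake sets the prediction. Under those conditions, Yeast 7 with the iFF708 objective correlates closely with measured growth while the reaction is open. That is what a figure about the trend requires. The plan is approved as written, using the unedited network.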